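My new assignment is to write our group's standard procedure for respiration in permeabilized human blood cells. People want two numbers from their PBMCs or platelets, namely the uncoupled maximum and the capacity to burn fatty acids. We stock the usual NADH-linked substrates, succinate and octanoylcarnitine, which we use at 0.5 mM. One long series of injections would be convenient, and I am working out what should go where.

My instinct is that surplus fuel does nothing at worst. That may hold for octanoylcarnitine in some tissues, but in uncoupled PBMCs and platelets it can push oxygen consumption down. Anyone reading the maximum afterward would underestimate it.

So I need two runs side by side. For the maximum, I will specify pyruvate, malate, glutamate and succinate, no octanoylcarnitine, and a final uncoupler titration once all four are present.

For fatty acids, the mitochondria must still be coupled. ADP and 0.1 mM malate go in first to set a reference rate. Octanoylcarnitine comes next, then cytochrome c, and the increase over the reference is the result. Users may continue with the other substrates and uncouple, but they must check that rate against a matching octanoylcarnitine-free run before labeling it maximal.

I should state that the warning rests on example recordings and that the mechanism is unknown. For any new preparation or acylcarnitine, I will require a trial injection at the uncoupled plateau, alongside a vehicle control to distinguish inhibition from drift.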